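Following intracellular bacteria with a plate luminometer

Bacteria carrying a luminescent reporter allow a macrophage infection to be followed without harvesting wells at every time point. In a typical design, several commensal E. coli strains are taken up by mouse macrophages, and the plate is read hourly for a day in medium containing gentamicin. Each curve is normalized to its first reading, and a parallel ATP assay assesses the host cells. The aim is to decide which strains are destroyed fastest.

A fading signal cannot show where bacteria died. Those that emerge alive are killed by gentamicin, so a strain that often exits resembles one that is efficiently digested. Bulk ATP can remain normal while scattered macrophages eject their contents.

The curves therefore need companion wells for plating. Lyse one set after the initial antibiotic treatment for a starting count, L0. Two hours before each of several harvests, wash another set twice, plate the final wash to detect carryover, and supply drug-free medium. Then plate the whole supernatant, S, and the same well's lysate, L.

This interval must be too brief for outside multiplication, whose onset is uncertain. Test every strain by timed colony counts of macrophage-free supernatant or by microscopy in the assay medium, and shorten the interval if it divides. The reader's absorbance mode can miss the first divisions.

Present retention, L/L0, with release, S/(S+L), and total recovery, (S+L)/L0, remembering that recovery omits earlier departures. A steep decline with little release is consistent with clearance. The same decline with substantial release leaves survival unresolved.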